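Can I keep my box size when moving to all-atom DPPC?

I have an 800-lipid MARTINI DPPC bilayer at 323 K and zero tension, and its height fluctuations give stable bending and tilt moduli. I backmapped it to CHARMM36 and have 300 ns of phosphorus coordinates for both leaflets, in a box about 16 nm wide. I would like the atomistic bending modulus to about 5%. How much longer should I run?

Enlarge the box first, because extra time cannot add wavevectors. Leaflets undulate together only below a decoupling wavevector qd, about 1.1 nm⁻¹ for MARTINI DPPC but 0.82 nm⁻¹ for CHARMM36. Your fit should stay below 0.9qd, now 0.74 nm⁻¹.

A box of side L supplies q = (2π/L)√(i² + j²) for integers i and j. Yours had four usable magnitudes in MARTINI, but only 0.40 and 0.56 nm⁻¹ survive. You need more than three to fit three parameters.

Rebuild with at least 1,800 lipids, about 24 nm across. Fourier transform each leaflet's phosphorus surface, calculate C(q) = Re⟨h₊(q)h₋(q)*⟩, and fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Leave qd free alongside the bending modulus κ and tilt modulus κθ. The size guidance has had little testing, so recount your usable magnitudes with the fitted qd.

Atomistic long waves relax slowly, so expect several hundred nanoseconds to fall short of 5%. Judge when to stop by comparing wavevectors of equal magnitude and varying the fitted range.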